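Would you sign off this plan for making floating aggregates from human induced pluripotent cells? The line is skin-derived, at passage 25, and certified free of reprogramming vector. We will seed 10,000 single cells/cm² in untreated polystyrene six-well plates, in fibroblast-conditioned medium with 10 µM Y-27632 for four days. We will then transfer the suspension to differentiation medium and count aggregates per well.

Lingering reprogramming factors often get blamed for poor differentiation, but your line is vector-free. I would look instead at the protective additive that stays in during the very step when cells must gather. A compound that improves survival by relaxing the cytoskeleton can also alter what cells cling to, so the plate alone cannot guarantee suspension.

Your Y-27632 blocks ROCK, which sustains the myosin II activity behind cell junctions. If it loosens those junctions while letting cells grip the plate, your transfer will leave most of them behind, and you could wrongly label the line a poor aggregator.

That is what sparse human embryonic stem cells do in conditioned medium with continuous 10 µM inhibitor: they attach to untreated polystyrene and self-renew mainly as separate cells. The attachment mechanism is unresolved, and the evidence comes from one laboratory, so for induced cells this is only a suspicion.

Run a small pilot before committing. Set up your planned condition beside wells of mTeSR with the same dose, where embryonic cells fail to attach. On days 2–3, collect the liquid, rinse gently, and count both floating and attached cells. If yours have stuck, try the embryonic recipe for embryoid bodies: unconditioned medium, no inhibitor and about ten million cells per untreated 10 cm dish. Confirm that it gives viable aggregates with your line.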